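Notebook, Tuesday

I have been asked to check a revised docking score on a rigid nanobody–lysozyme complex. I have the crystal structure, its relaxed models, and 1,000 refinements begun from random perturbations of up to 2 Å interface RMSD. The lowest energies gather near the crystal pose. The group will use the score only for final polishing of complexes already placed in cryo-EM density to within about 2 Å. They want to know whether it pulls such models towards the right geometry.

My first thought is whether the native has an unfair advantage. It would if I were claiming that it beats every other binding mode. Random-start searches can leave deeper, distant funnels undiscovered, and I would need replica exchange followed by refinement to challenge it properly.

But the density fixes the binding mode before this score is ever used. The starting errors are about 2 Å, within the usual reach of refinement, and my perturbations cover that range. A funnel on the far side of lysozyme could not affect this job. The ordinary local test is the right one.

I will confirm that the perturbed and reference models share monomers and refinement settings. Then I will plot interface energy, complex minus separated partners, against interface RMSD, and compare each model's starting and final RMSD. If the models move inward and the lowest ones overlap the relaxed reference, I will approve local polishing for this complex. My report will state the range of starting errors tested.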